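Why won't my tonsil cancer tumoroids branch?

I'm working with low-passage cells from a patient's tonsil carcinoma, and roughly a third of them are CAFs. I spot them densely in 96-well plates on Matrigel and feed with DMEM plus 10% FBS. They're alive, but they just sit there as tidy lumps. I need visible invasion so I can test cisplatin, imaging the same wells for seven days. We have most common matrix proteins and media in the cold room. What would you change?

Best answer: Change the medium, and leave the collagen I in the cold room. It's the usual suggestion, but your CAFs will grab it and can crumple the whole gel about five days in. Your lumps would shrink and you might credit cisplatin. Nobody has established a dose low enough to avoid that.

Stick with plain Matrigel at 4 mg/mL, giving 30 µL per well two hours to set. Drop 5,000 cells in 5 µL on top.

For feeding, use 50% complete Endothelial Cell Growth Medium 2 and 50% CAF-conditioned medium. You make the second by growing CAFs in DMEM/F12 with 10% FBS until they're 80–90% confluent, then spinning down the supernatant and filtering it at 0.22 µm. Freeze enough at −80°C for the entire experiment. Don't just reduce the serum, or you'll lose the CAFs.

Score branching as perimeter²/(4π × area). This has only been tried on a handful of cultures, so run drug-free wells for all seven days first. You want branches, no gel pulling away, and no fibroblast carpet underneath.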